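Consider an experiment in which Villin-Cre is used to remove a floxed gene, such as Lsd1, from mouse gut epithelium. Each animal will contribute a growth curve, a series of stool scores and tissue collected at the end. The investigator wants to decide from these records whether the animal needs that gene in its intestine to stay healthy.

Each crypt is renewed by its own stem cells. If they escape recombination, they keep supplying normal tissue. Call the fraction of such crypts e.

Weight and stool depend on the whole organ. In a simple model, its capacity is C = e + (1 − e)m, where normal tissue has capacity 1 and mutant tissue has capacity m. Illness appears only when C falls below the animal's needs. A healthy mouse could thus mean either that m is high or that e is large enough to cover the loss. Only making e nearly zero separates these explanations, and the procedure follows from that.

1. Select the driver, since it strongly affects e. With Lsd1, expect e of about 0.1-0.4 and healthy mice from the constitutive Robine line. Obtain JAX 021504, whose complete deletion leads to lagging weight and diarrhea.
2. Breed it to fl/fl, and backcross Cre-positive heterozygotes to fl/fl. Knockouts and Cre-negative fl/fl controls each make up a quarter of the pups.
3. Measure e before enlarging the colony. Any recombined tissue yields a PCR band, so use protein staining on Swiss rolls of duodenum, jejunum, ileum and colon from several knockouts. Stroma should remain positive.
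4. Compute e = positive crypts / scored crypts, by segment and animal. No tolerable level is established, so recurring patches call for another driver.
5. Record weights from two weeks, ahead of the change in diet, and follow stool.
6. Measure e again at the end. For Lsd1, lysozyme-positive crypts also suggest escape, because full loss eliminates Paneth cells.
7. Cross-check in adults with separately validated Villin-CreERT2. Gavage both genotypes with 2 mg tamoxifen daily for five days, and allow at least four weeks for Paneth turnover. Expect milder effects than with lifelong loss.

The masking is inferred, strain differences may contribute, and labs do not all agree. Verify deletion and phenotype for your own combination.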